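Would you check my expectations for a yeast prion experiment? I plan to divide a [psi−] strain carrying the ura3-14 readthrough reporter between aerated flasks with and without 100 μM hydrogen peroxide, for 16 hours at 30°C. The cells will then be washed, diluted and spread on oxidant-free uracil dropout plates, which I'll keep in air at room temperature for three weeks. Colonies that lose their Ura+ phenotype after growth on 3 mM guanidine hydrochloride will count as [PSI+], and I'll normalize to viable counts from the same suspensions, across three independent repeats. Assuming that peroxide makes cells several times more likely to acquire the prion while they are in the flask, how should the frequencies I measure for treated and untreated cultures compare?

The three weeks on selective plates catch my eye, because the cells are still alive there and could acquire [PSI+] after the treatment has ended. Those colonies would be curable by guanidine just like ones founded in the flask. Could they swamp your difference?

For that to happen, conversion on the plates would have to rival or exceed conversion in the flasks. But [psi−] cells without uracil should manage only a little residual growth before arresting, and you've washed away the peroxide. Both samples then sit in the same air at the same temperature. Any late conversion should add a similar background to each, which could trim the ratio somewhat but wouldn't reverse it, and I see no particular reason to expect it to dominate. The long incubation is also useful, since weak prion variants support only slow growth without uracil.

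The rest of the measurement follows the right quantity. Peroxide may kill some cells, but dividing by viable counts from the same suspension accounts for that. It may also produce Ura+ mutants, but these will stay Ura+ after guanidine and drop out of your tally.

So I'd expect what you expect: the treated cultures should give a higher frequency of curable Ura+ colonies per viable cell, by roughly several-fold. Plate enough cells to get a few dozen confirmed colonies from each untreated culture, and compare the paired frequencies across your three repeats.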